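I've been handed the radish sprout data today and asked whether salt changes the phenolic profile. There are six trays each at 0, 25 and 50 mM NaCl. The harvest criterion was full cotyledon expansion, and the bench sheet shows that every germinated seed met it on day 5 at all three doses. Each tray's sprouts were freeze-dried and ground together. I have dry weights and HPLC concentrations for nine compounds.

Does one powder per tray lose anything important? It would if some sprouts had reached the stage a week after the others. Such cohorts can differ in phenolics and in their response to salt, and salt can change their proportions, so they need separate sampling. Here everything was ready on day 5, including the salted trays. There is only one cohort, and grinding it together was fine. I'll run the ordinary analysis of variance for each compound, with trays as replicates, and allow for testing nine compounds.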